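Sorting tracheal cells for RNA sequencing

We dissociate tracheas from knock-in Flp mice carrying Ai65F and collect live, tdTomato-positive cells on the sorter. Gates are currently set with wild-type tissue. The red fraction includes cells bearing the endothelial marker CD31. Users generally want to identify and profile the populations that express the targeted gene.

1. Regard red endothelial cells as likely background, because Ai65F can label tracheal, bladder and gut vessels without Flp. Wild-type tissue cannot reveal this.
2. Run reporter-only trachea with identical copy number and settings before inferring current or past expression. The evidence is limited, and other organs cannot substitute.
3. Attribute only Flp-dependent populations to the gene, since shared fluorescence proves nothing about it.
4. Assay the negative fraction for the transcript, because a cross that works well elsewhere may miss most expressing cells here.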